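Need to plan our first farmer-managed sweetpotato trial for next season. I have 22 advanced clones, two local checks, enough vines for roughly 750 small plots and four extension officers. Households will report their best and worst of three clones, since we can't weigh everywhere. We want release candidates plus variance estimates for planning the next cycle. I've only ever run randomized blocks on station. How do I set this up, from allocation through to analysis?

I'd run a tricot trial with 240 households, each growing three entries as one incomplete block. That uses 720 plots, puts all 24 entries on 30 farms each and leaves 30 plots' worth of spare vines. Each officer handles 60 households. If that is too many, 160 well-supported households still give 20 appearances per entry, though 30 is safer for variance estimates.

Generate the allocation in ClimMob, balancing entries within each officer's area and across plot positions. Treat checks as ordinary entries, since putting one on every farm costs a third of your plots. Recruit across the soils and household types you are targeting, including women growers.

A workable plot is 20 to 30 cuttings, 30 cm apart on ridges 1 m apart, with all three plots adjacent and managed alike. Use healthy 30 cm cuttings from one nursery, label bundles with the household number and A, B or C, and plant within two or three days. Stake the plots and sketch their order, because vines intermingle and labels vanish.

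Collect best and worst for establishment at one month, yield and weevil damage at harvest, then taste and overall preference after cooking. Record location, planting date and reasons for lost plots, and ask how each clone compares with the household's own variety. If possible, weigh roots on about 40 farms covering every entry five times, since ranks alone cannot give tonnes per hectare.

Analyse with the PlackettLuce package in R, reporting differences from the checks with intervals and testing for regional differences. For variances, fit a Thurstonian ranking model with clones random. Its genetic variance is relative to plot noise and describes these selected clones, so it suits simulating next cycle's trial size better than predicting gain from new crosses. If you fit it in two stages, weighting clone scores by their precision, clones that nearly always win or lose get almost no weight, so the variance tends to come out low. Keep them in and treat it as a likely underestimate. Thirty appearances generally avoid this unless genetic SD reaches about twice the residual SD, which is unusual on farm.

Advance the best four or five that also eat well. Check your release committee's requirements now, and if it needs replicated yields, reserve vines for randomized blocks at the required sites before allocating the rest.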